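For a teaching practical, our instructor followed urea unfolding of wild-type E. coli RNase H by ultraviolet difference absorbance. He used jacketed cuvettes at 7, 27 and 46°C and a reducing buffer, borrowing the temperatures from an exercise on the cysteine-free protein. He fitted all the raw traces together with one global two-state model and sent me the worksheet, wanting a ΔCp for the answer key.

My review asked for more temperatures first. Unlike the cysteine-free protein, the wild type has an apparent stability that flattens out under 15°C, even in reducing buffer. His 7°C traces will therefore pull ΔCp too low. Global fitting offers no protection, because a three-parameter stability curve can accommodate any three temperatures.

He should add 16, 35 and 41°C, fit from 16°C upward, and analyze 7°C separately. If its ΔG overshoots the extrapolated curve by more than measurement and prediction error allow, it belongs in the key as an excluded point.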